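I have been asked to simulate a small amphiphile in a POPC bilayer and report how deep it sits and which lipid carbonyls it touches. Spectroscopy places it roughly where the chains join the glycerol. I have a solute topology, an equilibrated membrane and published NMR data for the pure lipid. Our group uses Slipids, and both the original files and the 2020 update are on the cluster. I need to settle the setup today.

The esters will be my ruler, so I need them in the right place. The update is tempting because its headgroup and glycerol order are better. However, it makes the sn-1 order error about four times larger and brings both esters to one depth. Area per lipid barely moves, so my usual check would miss this.

I'll start from the original and run both versions without solute, using identical settings and 1.4 nm cutoffs. For every hydrogen I'll calculate S = ⟨3cos²θ − 1⟩/2, with θ between the C–H bond and the bilayer normal. I'll average absolute deviations from NMR separately for sn-1, sn-2 and headgroup plus glycerol. A gap above 0.02 between the hydrogens on sn-1 C2 or C3 counts as spurious splitting.

Then I need the ester distances from the bilayer center. The difference |z(sn-2)| − |z(sn-1)| should be positive beyond its block-averaged uncertainty.

If the original does better, I'll keep it and flag its glycerol contacts as uncertain. The expected offset rests on structural reasoning, and the effects on solutes are untested, so I'll repeat any chain-specific result with both versions.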